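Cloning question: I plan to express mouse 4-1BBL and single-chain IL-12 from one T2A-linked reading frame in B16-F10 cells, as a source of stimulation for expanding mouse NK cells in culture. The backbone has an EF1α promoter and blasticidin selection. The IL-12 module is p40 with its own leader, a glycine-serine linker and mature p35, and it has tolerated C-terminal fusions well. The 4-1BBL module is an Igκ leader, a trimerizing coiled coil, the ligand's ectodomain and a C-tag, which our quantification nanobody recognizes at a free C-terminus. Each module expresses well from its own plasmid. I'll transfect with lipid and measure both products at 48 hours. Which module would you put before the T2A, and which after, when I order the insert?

The two modules both need to enter the secretory pathway, and each brings its own leader. T2A separates them by ribosomal skipping, but it also leaves about seventeen residues on the upstream product and a proline on the downstream one. The order depends on which ends can accept those remnants.

The 4-1BBL module ends in a C-tag, whose recognition requires the terminal carboxylate. Placed upstream, it would carry the T2A tail beyond that tag, so it could be secreted and active yet look absent to the nanobody. A furin site would make detection depend on exact trimming. IL-12 has already tolerated C-terminal fusions, so a tail on p35 should be acceptable.

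Placed downstream, 4-1BBL gains a proline ahead of its Igκ leader. That is unlikely to disturb targeting, and it leaves with the signal peptide. Native 4-1BBL is a type II membrane protein, but this construct lacks the anchor, so its topology raises no conflict. Downstream expression may be somewhat lower, which is a modest cost for a module that expresses well.

The coiled coil would also trimerize any unskipped fusion, and that species could register in both assays. T2A usually skips efficiently, so I expect it to be a minority. The glycine-serine linker keeps p35 close to p40, limiting antagonistic p40 dimers. Blasticidin inhibits translation, but it isn't needed for a 48-hour measurement. Lipid and plasmid can provoke innate signaling, though equally in either order, and EF1α should work well in B16-F10.

I would order single-chain IL-12 first, without a stop codon, then T2A, then the complete 4-1BBL module with its leader retained and a stop immediately after the C-tag. My one check would be a reducing anti-C-tag blot of the 48-hour supernatant, to confirm that the signal is mostly free ligand. I am very confident of the order, and less sure of the relative yields.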